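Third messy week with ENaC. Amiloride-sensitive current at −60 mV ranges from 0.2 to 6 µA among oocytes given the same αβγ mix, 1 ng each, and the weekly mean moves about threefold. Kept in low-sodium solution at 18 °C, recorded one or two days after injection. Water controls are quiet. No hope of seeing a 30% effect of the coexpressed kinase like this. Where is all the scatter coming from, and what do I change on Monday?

Most of it is probably ordinary oocyte and frog variation, amplified by mixing recording days. Uneven injection and variable proteolytic activation come next. On Monday I'd change these things:

- Inject matched stage V to VI oocytes from one ENaC master mix, adding kinase or equal kinase-dead RNA. Check the drop size regularly.
- Record at 40 to 48 hours, alternating groups. Read each after the same brief time in high sodium, since sodium loading causes rundown.
- Aim for 20 per group from five or six frogs, and analyze log currents with frog as a blocking factor.

On a subset, apply 2 µg/ml chymotrypsin for five minutes. If the spread tightens, cleavage is contributing. Otherwise, suspect expression and try 0.3 ng per subunit to reduce sodium loading and competition for translation.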